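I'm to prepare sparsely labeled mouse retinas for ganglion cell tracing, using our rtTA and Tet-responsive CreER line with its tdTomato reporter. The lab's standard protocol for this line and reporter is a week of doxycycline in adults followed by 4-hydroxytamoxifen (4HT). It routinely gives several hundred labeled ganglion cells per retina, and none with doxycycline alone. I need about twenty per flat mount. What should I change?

A cell lights up when doxycycline has induced CreER and 4HT lets it recombine the reporter. That first step can be an obstacle: with rtTA and Tet-responsive CreER at Rosa26, starting doxycycline after about embryonic day 5 labels few or no ganglion cells, even with lots of 4HT.

But our adult protocol already labels hundreds, in my target cells with my reporter. Late induction plainly works here, so I don't need timed pregnancies. I'll keep the week of doxycycline and the doxycycline-only controls, titrate 4HT downward, and take the dose that gives about twenty cells.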